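Imaging yeast peroxisomes is meant to reveal whether a mutation impairs protein import. I read that a faulty mutant can pass, because the reusable carrier Pex7 is so plentiful that cargo arrives anyway. The defect shows once the carrier is made scarce.

My other reading concerned receptor deletion in mouse brain. A region can stain almost normally for the RNA, and support normal behaviour, while many neurons lack receptor currents. Positive cells probably mask their neighbours, and possibly suffice for the tasks. In both cases, a fraction can pass for the whole.

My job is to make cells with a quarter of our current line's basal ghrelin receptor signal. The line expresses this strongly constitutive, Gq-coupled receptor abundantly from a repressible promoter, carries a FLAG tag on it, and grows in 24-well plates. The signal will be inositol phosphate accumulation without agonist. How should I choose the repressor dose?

I am steering an output through a component that may be in surplus, and a surplus has to go before output falls much. My receptor corresponds to Pex7, and inositol phosphates to delivered cargo or task performance. Unlike the brain's loss, mine needn't be patchy to be hidden. If I aimed for a quarter of the protein, I suspect that I would keep most of the signal.

The constitutive receptor US28 behaves as though it has a large reserve even without ligand, probably because a little saturates the pathway. Removing over 90% leaves about half the signal, and amounts invisible on a blot can signal strongly. My receptor needs its own curve. I'll titrate widely, quantify protein against a lysate dilution series, and measure inositol phosphates as a fraction of incorporated label. After subtracting the background of receptor-negative cells, I'll interpolate the dose that gives a quarter of the untreated signal.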